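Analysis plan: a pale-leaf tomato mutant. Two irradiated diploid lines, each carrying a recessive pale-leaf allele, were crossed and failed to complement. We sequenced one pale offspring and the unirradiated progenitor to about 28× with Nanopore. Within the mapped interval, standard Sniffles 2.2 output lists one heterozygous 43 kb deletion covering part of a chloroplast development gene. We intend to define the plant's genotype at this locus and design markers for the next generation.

The locus will remain unscored until coverage has been examined. Sniffles may report the 43 kb allele correctly while dropping a longer deletion from the other parent, because events above 50 kb must pass a depth filter that real heterozygous losses can fail.

We will first plot binned coverage over the gene and 3 Mb of each flank, choosing bin width from the noise in normal regions. Copy number will be twice the ratio of local to diploid depth. Overlapping deletions should leave a stretch near zero.

We will then add `--long-del-coverage 1.5 --long-dup-coverage 1.1` and retain additional calls only where junction reads and depth boundaries agree. Large gains will be scored from coverage, since neither these options nor another aligner reliably recovers them.

Two variants will be phased through linking reads or the parents before marker design. A single deletion will be accepted only with normal dosage in the other exons and no credible relaxed or small-variant call. Support for these settings is limited and comes from human material, so we will try them on a known tomato deletion.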